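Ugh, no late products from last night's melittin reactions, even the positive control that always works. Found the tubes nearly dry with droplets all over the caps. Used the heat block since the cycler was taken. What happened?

The reactions almost certainly evaporated. Without a heated lid, water condensed on the cooler caps, concentrating the salts and melittin enough to stop synthesis. That explains the positive control too, so there's no reason to replace your reagents.

For the rerun:

1. Start with fresh particles, since adding water is unlikely to revive dried cores.
2. Use the cycler with its lid at about 45 to 50 °C, or put tightly capped tubes in a humid box inside a 37 °C incubator, where the caps stay equally warm.
3. If the block is your only option, overlay each reaction with about 30 µL of mineral oil.

Mark the liquid level tonight so you can check it in the morning before spending time on extraction.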